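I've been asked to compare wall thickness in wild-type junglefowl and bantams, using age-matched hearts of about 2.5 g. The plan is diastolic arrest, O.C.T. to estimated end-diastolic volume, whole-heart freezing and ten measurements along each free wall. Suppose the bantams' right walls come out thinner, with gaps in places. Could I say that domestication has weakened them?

I'd be judging a wall after making it serve as an ice mould. Trapped water expands on freezing, and a mould that can no longer flex may fail, however adequate it was for its normal job.

These right walls would face a load they never meet in life. Gaps could be our own doing, and thickness measured in a torn heart is unreliable. I might credit domestication with damage done on the bench, so no, I couldn't say it.

The fill has to change. Small bird ventricles can rupture during freezing at just one predicted stroke volume, probably from that expansion, and our target is about three times the workable amount. I'll use half of 0.175 × M^1.05 mL, where M is heart mass in grams, making roughly 0.23 mL per ventricle. I'll try it on spares of both kinds, settle on one fraction, and exclude any heart that still tears.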